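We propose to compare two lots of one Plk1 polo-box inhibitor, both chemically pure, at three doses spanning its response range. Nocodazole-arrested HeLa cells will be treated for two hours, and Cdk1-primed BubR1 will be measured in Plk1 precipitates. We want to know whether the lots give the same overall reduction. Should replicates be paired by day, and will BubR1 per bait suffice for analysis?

This resembles assays in which a blocker's whole effect is credited to one action, although a coupled process contributes. BubR1 recovery can indeed drop by a third or more without competition, probably because inhibiting Plk1 lowers Cdk1 activity. Reports are mixed, so anyone claiming direct block should check, using phosphorylated, self-primed PBIP1 and a compound-resistant bait.

That error requires a claim about mechanism, however, and you ask only whether two lots of the same molecule have the same overall effect. Any loss through Cdk1 is a legitimate part of the response being compared.

Go ahead with BubR1. Run both lots and vehicle together on each of at least three days, divide BubR1 by bait, and normalise to that day's vehicle. Report the paired difference between lots at each dose, with its confidence interval.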